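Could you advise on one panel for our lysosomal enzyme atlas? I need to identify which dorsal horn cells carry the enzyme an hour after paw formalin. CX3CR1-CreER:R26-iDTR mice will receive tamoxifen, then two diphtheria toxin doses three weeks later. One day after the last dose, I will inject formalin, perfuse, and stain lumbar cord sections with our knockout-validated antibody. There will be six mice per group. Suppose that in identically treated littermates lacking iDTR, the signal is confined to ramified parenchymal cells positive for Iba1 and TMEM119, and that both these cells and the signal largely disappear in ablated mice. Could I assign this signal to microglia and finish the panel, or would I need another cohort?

The ablation strategy depends on a difference in turnover. Tamoxifen induces recombination in several CX3CR1-expressing populations, after which circulating monocytes are replaced while long-lived microglia retain the toxin receptor. Three weeks is adequate for that separation. Meningeal and perivascular macrophages also persist and can be ablated, so loss of signal alone would not identify microglia. Your assignment has independent support, however: the stained cells are parenchymal, ramified and TMEM119-positive, which those macrophages ordinarily are not.

Recruited monocytes are an equally weak explanation. One hour after paw formalin is far too short for them to enter the cord, ramify and acquire TMEM119. Antibody cross-reactivity is addressed by the knockout validation, which also makes lysosomal autofluorescence an unpersuasive account of the staining.

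The most serious objection to this model is that killing microglia disturbs the tissue, with cytokine release and astrocyte activation plausible one day after toxin. That would matter if you were attributing a change in pain behaviour to their absence. Here the localisation comes from littermates whose microglia are intact, and which received the same tamoxifen, toxin and formalin. For ablation to mislead you by suppressing the enzyme in neurons or astrocytes, those cells would have to stain in the controls, and they do not.

Some residual signal is expected from incomplete depletion, and six mice per group is adequate for a large, concordant loss of cells and staining. You are asking which cells carry the enzyme at this time, so neither its site of synthesis nor its induction by formalin needs establishing.

Assign the detectable dorsal horn signal one hour after formalin to microglia and finish the panel. With the results you describe, I would be confident in that assignment and would not request another cohort.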